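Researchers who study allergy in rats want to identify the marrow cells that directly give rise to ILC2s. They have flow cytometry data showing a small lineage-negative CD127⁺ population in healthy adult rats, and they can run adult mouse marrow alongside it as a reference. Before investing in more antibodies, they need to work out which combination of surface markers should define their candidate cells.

A marrow sample mixes successive stages, so a gate can be derived from when each marker changes. In mice, the proposed order within live Lin⁻ CD127⁺ CD135⁻ singlets is as follows.

| Stage | α4β7 | IL17RB | PD-1 | ST2 | IL18Rα |
|---|---|---|---|---|---|
| Uncommitted | High | − | + | − | + |
| Early committed | Falling | + | + | − | + |
| Late committed | Low | + | − | − | + |

Cells subsequently gain ST2, and only then lose IL18Rα.

Requiring IL17RB removes the first row, rejecting PD-1 removes the second, and rejecting ST2 removes mature ILC2s. All three rows carry IL18Rα, so selecting against it would eliminate the target. The customary α4β7⁺ requirement would keep the first row while discarding much of the third.

It follows that the mouse sort is Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, with α4β7 left free.

These premises rest on limited mouse evidence and remain hypotheses in rats. Validate rat-reactive antibodies and a suitable lineage cocktail, compare α4β7 across the three fractions, and test their fates clonally before transferring the stage names.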